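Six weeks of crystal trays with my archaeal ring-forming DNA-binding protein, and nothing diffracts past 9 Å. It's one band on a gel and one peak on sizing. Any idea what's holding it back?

My first suspect is heterogeneity that neither test can see, most likely floppy termini or a mixture of ring states. Rings differing by a subunit, or open and closed forms, can run as one sizing peak and still pack badly.

First, though, shoot a few crystals at room temperature, in a capillary sleeve or in the plate. If they diffract much better, the problem is freezing, so introduce cryoprotectant gradually or grow them in it. If they're still at 9 Å, I'd work through these:

- Flexible tails or the tag may be preventing tight contacts. Try trypsin or chymotrypsin at 1:100 to 1:1000 by weight, identify the stable core by mass spec, and make two or three tag-free constructs around it, guided by AlphaFold. Adding protease directly to drops is a quick shortcut.
- The rings may vary in size or shape. Check by native MS or negative-stain EM, then try a shallow ion-exchange gradient and set up early and late fractions separately. If the source is a thermophile, 15 minutes at 65 to 70°C can remove poorly folded material.
- Host nucleic acid may be bound. An A260/A280 above about 0.7 is suspicious, and nuclease, a 1 M salt wash and a heparin column usually clear it.
- The ring may need a ligand to hold still. Try a few defined DNA lengths at slight excess over binding sites, plus magnesium and ADP or a non-hydrolysable analogue if it's an ATPase.

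Your existing crystals are still useful. Rings often pack with a lot of solvent, so try dehydration by raising the precipitant in 5% steps over a day or two. Crush the poorer ones and seed them into fresh sparse-matrix screens, since a new crystal form is more promising than further polishing of this one.

If a trimmed construct and a DNA complex both stall, and the ring is above roughly 150 kDa, I'd move to cryo-EM, where the symmetry helps and mixed states can be sorted.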